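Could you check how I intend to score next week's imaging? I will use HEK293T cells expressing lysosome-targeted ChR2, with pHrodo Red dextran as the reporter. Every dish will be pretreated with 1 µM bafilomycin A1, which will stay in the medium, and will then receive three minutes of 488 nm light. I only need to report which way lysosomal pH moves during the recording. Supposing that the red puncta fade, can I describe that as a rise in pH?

Yes. pHrodo loses fluorescence as its surroundings become less acidic, and a rise in pH is what to expect in your dishes.

Lysosomal ChR2 does catch people out when HEK293T cells have an active V-ATPase. There, blue light lowers lysosomal pH within minutes, despite the channel's proton conductance, and anyone wanting a rise should use NpHR3.0. Your cells will have been pretreated with 1 µM bafilomycin A1, however. That blocks the V-ATPase and abolishes the acidification, so the ordinary reading applies and you can keep your construct.

Here is how I would run it.

1. Incubate the cells with 10 µg/ml pHrodo Red dextran for six hours at 37°C, then chase for one hour in dye-free medium to move the label into lysosomes.
2. Load tag-only cells alongside them, and give every dish the same bafilomycin pretreatment. Stagger the additions so that time in the drug is equal when imaging starts.
3. Take a short red-channel baseline with the blue light off. Keep exposure and gain fixed from then on.
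4. Deliver your three minutes at 488 nm, with the same intensity and frame rate for both groups.
5. Outline the puncta, subtract local background and express each cell's intensity as a fraction of its starting value.
6. Plot both groups against time. As with any fading dye, check for bleaching, for example by taking the same number of exposures of labelled cells without drug or opsin.

Keep the claim to the direction, which is all you need. The rise could come from protons escaping through ChR2 or from the continuing action of bafilomycin, so the tag-only cells may fade as well. Either cause means that the lumen is becoming less acidic.

Go ahead as planned, and report fading beyond bleaching as a rise in lysosomal pH during illumination in bafilomycin-treated cells.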